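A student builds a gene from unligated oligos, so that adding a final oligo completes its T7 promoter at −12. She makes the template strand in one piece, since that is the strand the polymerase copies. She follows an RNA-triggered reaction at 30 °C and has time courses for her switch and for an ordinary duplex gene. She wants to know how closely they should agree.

The strand carrying a −12 nick sets the transcription rate, and a non-template nick is the slower choice.

Question 1. Should her curves match?

Answer. No. Her non-template strand is split, so expect roughly double the response time despite the unbroken template.

Question 2. How can she approach intact speed?

Answer. She should keep the non-template strand continuous and let the final oligo supply the template bases upstream of −12.

Question 3. How certain is the gain?

Answer. Its size rests on sparse, indirect evidence. She should time both arrangements with one transcript and enzyme batch, including intact and activator-free controls.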